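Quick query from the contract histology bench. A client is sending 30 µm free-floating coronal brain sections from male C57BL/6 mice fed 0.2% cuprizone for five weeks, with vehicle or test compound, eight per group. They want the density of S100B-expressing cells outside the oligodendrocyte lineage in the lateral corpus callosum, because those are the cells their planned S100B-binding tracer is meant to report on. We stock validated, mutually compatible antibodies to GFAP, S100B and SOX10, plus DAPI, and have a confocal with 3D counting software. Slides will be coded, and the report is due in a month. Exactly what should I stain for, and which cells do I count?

The target population is defined by two properties, expression of S100B and absence from the oligodendrocyte lineage, so the stain must establish both in the same cell. S100B alone is insufficient because callosal oligodendrocytes and their precursors can also express it. After five weeks of cuprizone, mature oligodendrocytes are depleted while precursors accumulate, and the compound could alter either process. SOX10 marks nuclei throughout that lineage and therefore supplies the required exclusion.

Most remaining cells will be astrocytes, which makes GFAP a tempting addition. However, the tracer binds S100B regardless of GFAP status. Requiring GFAP would discard qualifying cells with weak staining and make the count depend on reactivity, which treatment may change. It contributes nothing necessary to this endpoint.

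Injury could weaken SOX10 staining in dying oligodendrocytes, but most of that death occurs earlier, and an intact nucleus is already part of ordinary cell counting. Abundant microglia may contain engulfed material, although scattered puncta are distinguishable from an S100B-filled cell body. Neither concern justifies another marker.

Crowding and astrocyte hypertrophy could inflate counts made from projections or stained area. Confocal stacks resolve this by assigning each soma to one DAPI nucleus and checking SOX10 within that same nucleus. Sections of 30 µm stained free-floating should allow adequate penetration of validated antibodies. Coding covers observer bias, and eight animals per group provide the replication, with sections serving as subsamples.

Stain for S100B and SOX10, with DAPI. In coded confocal stacks from matched levels of the lateral corpus callosum, count every intact nucleus that belongs to an S100B-positive cell body and is SOX10-negative. Report these as S100B-positive, SOX10-negative cells per cubic millimetre, with one value per mouse. Confidence is high that this measures the population requested.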